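# Scoring double-positive nuclei in axolotl FUCCI

## Two double-positive windows

In cultured axolotl cells, the reporter pairing axolotl Cdt1-mVenus with mCherry-Geminin is double-positive twice per cycle: at G1/S, and again from G2/M through mitosis. Calling every double-positive nucleus G1/S therefore overcounts that phase by however many are in G2/M. The error is at most a few percent of double-positives in spinal cord one to two days after amputation, but that proportion cannot be assumed elsewhere.

The second window's cause is not established. Cdt1 probe degradation may stop after S phase, or plasmid overexpression may exaggerate the signal, in which case tissue might lack this window. It is unconfirmed in intact spinal cord, other tissues and axolotls carrying zebrafish constructs. Conventional scoring suits reporters with only one window.

## Checking your reporter and tissue

Results differ between labs, so check yours with DAPI. If early mitoses are double-positive, or some double-positives have twice the DNA of mVenus-only nuclei, use the EdU split below. If early mitoses are mCherry-only and double-positives have near-G1 DNA, score double-positives as G1/S. If the result is unclear or you cannot check, report "G1/S or G2/M."

## Splitting double-positives with EdU

In early regenerating spinal cord, a long pulse is a workable way to separate the groups, on the premise that G2/M cells have recently replicated DNA and G1/S cells have not detectably started.

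1. Inject 400 μM EdU in PBS intraperitoneally at 20 μl/g. Allow 20 minutes out of water under benzocaine-soaked towels.
2. Harvest after 24 hours. G2 plus M lasts about 9 hours in spinal cord, so 8 hours may be too short.
3. Fix overnight in 4% paraformaldehyde at 4°C, incubate overnight in 30% sucrose, and cut 10 μm cryosections. Stain with Click-iT 647 and 10 μg/ml DAPI.
4. Count mitoses separately by condensed chromatin. Score mVenus-only nuclei as G0/G1 and mCherry-only nuclei as S/G2.

Mitoses and most mCherry-only nuclei should be labeled. First try a longer pulse if mitoses are unlabeled. Expect mVenus-only nuclei to be unlabeled unless cells divided during the pulse. If many are labeled, try a shorter pulse that still spans G2 plus M.

## Reporting the phases

Score unlabeled double-positives as G1/S. The tissue's G1/S fraction equals its double-positive fraction multiplied by the unlabeled share of that class. Judge synchrony from a time course of all color classes.

Labeled double-positives could include early S cells or labeled daughters that have reached G1/S, so report them as probable G2/M until doubled DNA content or condensing chromatin confirms the call.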